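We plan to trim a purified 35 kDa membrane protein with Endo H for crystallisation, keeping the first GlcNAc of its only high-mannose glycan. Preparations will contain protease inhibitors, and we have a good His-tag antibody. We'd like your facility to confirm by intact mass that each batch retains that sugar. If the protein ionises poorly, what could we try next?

Degradation during digestion is the common concern, and your inhibitors should cover it. What strikes me is that a very small difference seems to demand a very precise instrument. Cruder separations get excluded by arithmetic, although they can outperform it, probably because they respond to conformation, charge and detergent as well as weight.

Your difference is 203 Da, and ruling out electrophoresis on that basis could cost you an easy batch check.

On a Western blot, a membrane protein this size carrying one GlcNAc can sit visibly above the same protein stripped by PNGase F. There is little evidence on how widely this holds, so start with a pilot. Fully digest starting material with each enzyme, putting nonionic detergent into the SDS-denatured sample before PNGase F. We'll run thin, balanced bands side by side, with an untreated lane. If the digests separate reproducibly, run that pair with every batch: yours should match the upper band, though this won't identify the sugar chemically. If they merge, the blot can't answer, and we should return to improving ionisation.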